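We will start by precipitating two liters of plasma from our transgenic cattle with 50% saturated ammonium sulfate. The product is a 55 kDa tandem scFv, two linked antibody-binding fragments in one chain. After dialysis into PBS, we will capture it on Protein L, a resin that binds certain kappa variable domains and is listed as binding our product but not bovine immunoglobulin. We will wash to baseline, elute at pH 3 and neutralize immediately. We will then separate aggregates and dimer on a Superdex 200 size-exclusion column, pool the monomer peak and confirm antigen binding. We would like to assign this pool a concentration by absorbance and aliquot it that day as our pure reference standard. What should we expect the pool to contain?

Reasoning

Two liters of plasma hold roughly 70 grams of albumin and 40 grams of immunoglobulin, probably against milligrams to hundreds of milligrams of product. How much does ammonium sulfate help? At half saturation it precipitates immunoglobulin efficiently too, and although most albumin stays dissolved, even 5% trapped in the pellet is 3.5 grams. The column therefore receives mostly cow protein.

Does Protein L reject all of it? A listing of no binding does not guarantee zero retention at this load, and proteins can also stick to the matrix or the captured product. Washing to baseline shows only that little is still coming off, while acid can release what remains. If just 0.1% carried through, that would be about 40 mg of immunoglobulin and 3.5 mg of albumin. Those figures are illustrative, but they could rival the yield.

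Would Superdex 200 remove them? Intact IgG at 150 kDa should run mostly ahead of the monomer, though a large peak could tail into it. Albumin at 66 kDa is too close to 55 kDa to resolve, so both could form one convincing peak. Antigen binding would still be positive, and absorbance would count everything as product.

What about damage from the capture step? Exposure to pH 3 can aggregate scFvs, but immediate neutralization and subsequent sizing address that. Leached Protein L should be scarce and would tend to bind product and elute earlier. Neither worries me much.

I expect active monomer with a real risk of bovine protein alongside it, particularly albumin and some trailing IgG. I cannot predict the proportion without the expression level, but I am confident these steps do not establish purity, and any contamination would inflate the assigned concentration. Before calling it a standard, I would run a heavily loaded reducing gel and identify the pool's proteins by mass spectrometry, since IgG heavy chain can hide beside a 55 kDa product. The concentration assignment should wait for those results.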